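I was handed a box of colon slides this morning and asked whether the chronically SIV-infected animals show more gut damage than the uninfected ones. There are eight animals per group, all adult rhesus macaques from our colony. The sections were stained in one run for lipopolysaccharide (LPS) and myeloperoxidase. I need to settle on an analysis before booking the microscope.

Can I read more staining as more damage? That fails across species, since healthy African green monkeys can stain as heavily as some infected rhesus despite an intact barrier. But these animals are all rhesus, and my uninfected group supplies the right baseline. Increases in both markers are useful signs of damage here.

I will score the slides blind, calculate 100 × positive area / tissue area, and average about ten fields at 200× per animal. Then I will compare the groups directly and interpret a clear increase in the usual way.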